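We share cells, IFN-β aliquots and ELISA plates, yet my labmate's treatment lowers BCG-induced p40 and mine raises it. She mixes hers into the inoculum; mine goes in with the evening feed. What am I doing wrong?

Your technique is probably fine. You are pretreating and she is co-treating, and those are different experiments. Assuming your BCG goes in the next morning, your cells spend the night in IFN-β. In mouse macrophages, a lead of 8 to 12 hours can raise p40, possibly by priming them. Hers meet both together, when interferon tends to suppress p40, largely through IL-10.

If you want suppression, leave it out of the evening feed and add it to the inoculum just before infection, at the same final concentration as hers.

To check that this holds for your cells and BCG, split one batch of cells and each run BCG alone, overnight IFN-β followed by BCG, and both added together. Include interferon alone, give every well the same evening feed, and harvest at the same time after infection, around 24 hours. If the direction follows the schedule in both pairs of hands, it's settled. Save some supernatant for IL-10, but expect it to rise on both schedules, even where p40 goes up.

If the direction follows the person instead, compare your final interferon doses and whether you change the medium before infection, since washing it out could leave priming without ongoing suppression. Then compare BCG dose and clumping, ideally by sharing one well-dispersed inoculum.

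Keep your existing results, labelled as pretreatment. They may show a real timing effect, which you could map by adding IFN-β at 16, 12, 8, 4, 2 and 0 hours before infecting all wells together.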